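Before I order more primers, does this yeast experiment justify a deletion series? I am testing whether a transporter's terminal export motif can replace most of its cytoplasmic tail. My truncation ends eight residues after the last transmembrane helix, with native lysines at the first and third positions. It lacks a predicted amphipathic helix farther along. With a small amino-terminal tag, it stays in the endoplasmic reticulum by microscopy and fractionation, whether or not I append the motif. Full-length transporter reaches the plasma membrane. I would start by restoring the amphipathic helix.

Restore the amphipathic helix as you propose, and make that construct with and without the motif. I would suggest repairing the membrane junction first if your cut had removed the nearby basic residues, because their loss can unsettle a transmembrane helix and hide a working export signal. Your native lysines at positions one and three are still there, so the larger deleted region is the sensible place to look.

Run the new pair beside your current pair and the full-length transporter, using the same promoter and tag. Check protein abundance, then repeat the fractionation in independent transformants, since yeast cortical endoplasmic reticulum is difficult to distinguish from plasma membrane by eye.

If export returns only with helix and motif together, both contribute. If the helix works alone, the motif is dispensable in that construct. If neither version leaves, proceed with your deletion series from the full-length tail and check folding and assembly. For now, it is fair to say that the motif does not suffice to export this shortened transporter.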